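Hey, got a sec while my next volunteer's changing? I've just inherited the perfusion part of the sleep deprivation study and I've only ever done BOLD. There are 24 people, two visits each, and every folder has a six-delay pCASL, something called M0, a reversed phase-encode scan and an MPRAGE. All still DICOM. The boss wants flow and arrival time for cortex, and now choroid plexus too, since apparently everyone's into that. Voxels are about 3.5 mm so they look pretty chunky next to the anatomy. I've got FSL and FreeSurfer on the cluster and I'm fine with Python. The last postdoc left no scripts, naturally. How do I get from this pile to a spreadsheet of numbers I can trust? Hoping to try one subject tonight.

Use FSL's oxford_asl for flow and arrival time, and FreeSurfer for the regions. For tonight:

- Convert with dcm2niix. Confirm label duration, delays, repeats and label/control order against the scanner protocol, since headers are unreliable.
- Run fsl_anat on the MPRAGE, and start recon-all, which takes hours.
- Run oxford_asl with --casl, --bolus, --tis, --iaf, --ibf, --mc, --fslanat and --pvcorr. Each TI is delay plus label duration, in seconds. Add --slicedt if the readout is 2D.
- Supply M0 with -c, its --tr and --cmethod=voxel. The reversed scan goes in --cblip, with --echospacing and --pedir.
- Check registration, then expect gray matter flow around 40 to 65 mL/100 g/min before partial volume correction, and arrival around 1 to 1.5 s.

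Bring the FreeSurfer labels into ASL space as fractional masks, average perfusion_calib and arrival with nibabel, and write one row per subject, visit and region, including voxel counts and motion.

Treat choroid plexus as exploratory, because it's barely a voxel wide. Hand-correct FreeSurfer's masks (labels 31 and 63), keep the voxels with the highest plexus fraction, and start with uncorrected maps. Surrounding CSF biases voxelwise M0 there, so calibrate it against a white matter reference.

Labeled water also reaches CSF, which --pvcorr ignores, so it can overestimate flow, especially in the plexus. For corrected values later, subtract the fitted arterial signal, regress each delay's difference image on gray (including plexus), white and CSF fractions in 5 by 5 neighborhoods, then fit the gray signal across delays. Report both versions, since the accuracy gain is uncertain.

For the full batch, use FreeSurfer's longitudinal stream, and ask whether caffeine and scan time were matched across visits.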